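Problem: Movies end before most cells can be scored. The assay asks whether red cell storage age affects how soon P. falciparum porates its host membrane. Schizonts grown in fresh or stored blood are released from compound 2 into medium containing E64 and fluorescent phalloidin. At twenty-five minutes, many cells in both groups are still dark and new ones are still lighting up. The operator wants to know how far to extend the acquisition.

Remove E64 before lengthening the recording. Although poration and vacuole rupture continue in its presence, they can take about twice as long, so longer movies could capture an inhibitor-induced delay and still miss a storage effect. Film both groups without E64 for about 30 minutes from washout, with frames fast enough to catch dye entry just before bursting. Set the acquisition length and compare kinetics from those recordings. This slowing may not occur in every laboratory, as results are mixed, so verify it with a parallel E64 sample analysed separately.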